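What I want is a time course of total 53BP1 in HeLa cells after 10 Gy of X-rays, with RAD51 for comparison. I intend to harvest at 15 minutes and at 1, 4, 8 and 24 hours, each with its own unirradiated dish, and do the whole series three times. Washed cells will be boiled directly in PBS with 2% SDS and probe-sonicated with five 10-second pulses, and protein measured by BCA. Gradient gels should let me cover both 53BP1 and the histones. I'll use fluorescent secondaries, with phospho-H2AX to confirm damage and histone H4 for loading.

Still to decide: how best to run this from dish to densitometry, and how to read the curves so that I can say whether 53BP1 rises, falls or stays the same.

Boiling in SDS stops enzymes and strips proteins from chromatin, while sonication shears the DNA. Recruitment of 53BP1 into foci therefore won't remove it from my lysate, and the blot should report the total pool.

I'll seed matched, subconfluent dishes, lyse each pair together and keep the whole lysate. After BCA, I'll add reducing sample buffer and load roughly 20 µg, using a dilution series to establish the linear range. Each series goes on one 4–20% gel, followed by a cold wet transfer long enough for 53BP1, onto 0.2 µm membrane to retain H4. I'll probe with a phosphorylation-independent 53BP1 antibody and quantify unsaturated, background-subtracted bands, including any upward shift.

For 53BP1 and RAD51, I'll divide by H4, then by the matched unirradiated value, and plot the three log2 ratios with their mean and confidence interval. Phospho-H2AX should peak within about an hour and then decline. A reproducible departure from zero means a rise or fall, while a tight interval around zero means the level is steady within those limits.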